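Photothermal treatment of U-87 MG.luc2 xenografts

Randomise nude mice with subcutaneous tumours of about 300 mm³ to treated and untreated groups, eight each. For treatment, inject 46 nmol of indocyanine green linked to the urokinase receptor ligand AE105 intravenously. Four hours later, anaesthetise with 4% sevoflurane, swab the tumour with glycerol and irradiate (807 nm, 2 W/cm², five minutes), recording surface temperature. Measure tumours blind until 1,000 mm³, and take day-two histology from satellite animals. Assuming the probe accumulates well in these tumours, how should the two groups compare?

Let's list what the treated mice get that the untreated mice don't: probe, anaesthesia, glycerol and laser light. None of those cancels in this comparison, so we need to size them.

The laser matters most, since tissue absorbs some light without dye. Could that alone slow growth? In five minutes we'd need temperatures in roughly the upper forties Celsius for substantial killing. Blood and water absorb weakly at 807 nm, and nude mouse skin has little pigment, so a rough expectation without dye is the low forties. Indocyanine green absorbs strongly at this wavelength, and good accumulation should take us to roughly 50 °C or more. Because damage rises steeply with temperature, the dye should account for most of the killing, although we'd need a laser-only group to demonstrate that formally.

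One brief anaesthetic and a glycerol swab, which mainly reduces surface scattering, are very unlikely to alter weeks of growth.

We also have to consider depth. A 300 mm³ tumour is about 8 mm across, and light fades on the way down, so a hot surface doesn't guarantee a dead base. That limits cure much more than it limits growth delay.

We therefore expect treated tumours to heat markedly, show extensive necrosis on day two, and stall or shrink, perhaps after brief swelling and scabbing. They should reach 1,000 mm³ clearly later than the steadily growing untreated tumours. Some may disappear, but regrowth from deep or peripheral margins is likely in others.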